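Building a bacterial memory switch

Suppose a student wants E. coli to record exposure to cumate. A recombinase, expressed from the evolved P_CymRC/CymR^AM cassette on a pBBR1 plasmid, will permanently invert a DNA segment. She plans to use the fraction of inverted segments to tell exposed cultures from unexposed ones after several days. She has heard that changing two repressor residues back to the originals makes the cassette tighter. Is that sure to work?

Yes, it lowers uninduced expression in this host and backbone. Whether it lowers it enough for a memory switch has to be checked, because the circuit is never fully off and every stray inversion is permanent.

The evolved repressor carries S110G and A171V, which raise leak and narrow the useful dose range. Restore both serine 110 and alanine 171, keeping P_CymRC and the codon-optimized repressor gene. The resulting CymR^GV circuit is tighter than both the evolved and the canonical versions.

Judge the off state by the enzyme's product, since a recombinase too scarce to appear on a western blot may still act. Use a host with no native enzyme that inverts the segment. Grow triplicate cultures with ethanol alone for the full recording period, alongside a recombinase-free control, and measure the inverted orientation by quantitative PCR. Confirm switching with 2.5 to 200 µM cumate, keeping ethanol volumes equal.

If unexposed cultures accumulate too many inversions, try single-copy integration and repeat the assay, or change induction systems. If they remain clearly distinguishable from exposed cultures, build the recorder with the revertant.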